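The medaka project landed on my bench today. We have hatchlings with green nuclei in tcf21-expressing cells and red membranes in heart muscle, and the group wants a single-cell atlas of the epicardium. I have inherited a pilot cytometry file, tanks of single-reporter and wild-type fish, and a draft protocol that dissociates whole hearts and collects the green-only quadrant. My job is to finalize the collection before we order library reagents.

First I need to image intact hatchling hearts and see whether any epicardial cells are also faintly red, and where they lie. I will use fish of the sorting age, raise the confocal sensitivity enough to catch weak signal, and score the ventricle and outflow tract separately. I must work slice by slice, or muscle membranes will appear to belong to the cells above them.

My reason is that some ventricular epicardial cells in zebrafish larvae show weak myocardial reporter fluorescence. Taking only the green quadrant there loses ventricular cells and probably overweights the outflow tract. That knowledge rests on a single pairing of reporters at a single stage, so medaka may differ. Still, an atlas cannot recover cells that I sent to waste, and general epicardial markers would look fine either way.

Next I will set the sorter's thresholds with wild-type and single-reporter hearts and view the red distribution of all live green singlets. If my images show double-positive epicardium, I will extend the gate to include it. If they show none and the singlets sit at background, the draft can stand. Red cells lacking green will be my cardiomyocyte reference.

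To explain the decision to the group, I will use my regional counts. Calling the ventricular count V, the outflow count O and the excluded ventricular fraction f, I expect an outflow share of O/[O+(1−f)V] under the draft, compared with O/(O+V) without exclusion. This assumes that both regions survive dissociation equally well.

After sorting, I will check that the double-positive proportion roughly agrees with microscopy. I also want epicardial genes enriched and sarcomeric genes depleted against my reference, since some real doublets may get through. Should we add mutants later, I will track that proportion per sample, match ventricular coverage where I can, and make sure that the matched fish still show their defect.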